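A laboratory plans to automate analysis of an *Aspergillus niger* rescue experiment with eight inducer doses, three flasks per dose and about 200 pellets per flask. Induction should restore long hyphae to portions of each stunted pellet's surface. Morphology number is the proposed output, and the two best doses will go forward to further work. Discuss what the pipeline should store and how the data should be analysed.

Model answer. The proposal reduces several responses to a single value before anyone has seen them apart. Opposing responses then erase each other, and cannot be recovered afterwards. An antibody that detects two phosphorylation states has this defect: a drug can turn one state into the other without altering the blot.

Here the two hidden quantities are solidity and aspect ratio, whose quotient largely sets the score. A smooth oval with values of 0.96 and 1.50 scores about 0.51, as does a rounder, tufted pellet with 0.80 and 1.25. The best doses could thus be discarded.

Because partial return of normal hyphae lowers solidity and can mask real rounding, the pipeline must keep the individual measurements, dispersed mycelial area, flask identities and outlined images. Doses should be selected on their differences from a matched parent in diameter, aspect ratio and pelleted percentage, with three replicates per dose. Any departure from parental solidity should trigger image review before it is scored as a defect.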